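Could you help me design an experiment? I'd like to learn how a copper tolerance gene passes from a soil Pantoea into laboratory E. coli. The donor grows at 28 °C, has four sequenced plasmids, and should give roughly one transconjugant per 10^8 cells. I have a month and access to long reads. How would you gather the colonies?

With several mobile elements and so little transfer, you may be selecting for DNA rearrangements, and any one host may reveal only some of them. Your copper gene could leave by both fusion and transposition while your collection shows just one.

In Salmonella crosses, the recipient can govern which products appear, even among recA⁻ E. coli. The cause is unknown and findings elsewhere conflict, so test it for Pantoea.

Cross four independent donor cultures with each of three counterselectable strains, say DH5α, HB101 and E. coli C. Screen 20–30 colonies from each for the gene and all four replicons, compare strains, and sequence representatives. Then transform each product into one plasmid-free host and repeat the cross, using a common recipient and the original. If it now moves far more readily, forming it was probably the rare step.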